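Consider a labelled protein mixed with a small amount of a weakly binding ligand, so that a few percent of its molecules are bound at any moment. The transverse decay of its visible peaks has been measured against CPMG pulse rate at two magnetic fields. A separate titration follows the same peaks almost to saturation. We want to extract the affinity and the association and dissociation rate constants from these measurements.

Fix the bound population from the titration Kd, and let the bound state have its own R2. The reason follows from what happens to magnetization during a binding event.

Free protein binds at a rate a ≈ pB·koff when pB is small. While bound, a spin precesses at an offset Δω and relaxes faster by ΔR. Exchange among bound conformations can make ΔR large even for a short peptide. Bound magnetization therefore disappears, relative to the free baseline, at K = koff + ΔR.

Averaging over bound lifetimes gives the approximate extra decay without pulsing:

a[1 − koff·K/(K² + Δω²)].

Rapid pulsing removes the effect of Δω and leaves a[1 − koff/K], provided the internal exchange is too fast to refocus. This remainder merges into the fitted baseline. Subtracting it gives the dispersion amplitude:

pB(koff/K)² × KΔω²/(K² + Δω²).

This has the same form as the equal-R2 result, with an apparent exchange rate K and an apparent population pB(koff/K)². An equal-R2 fit can thus look excellent and recover |Δω| while understating the population. Its Kd, calculated as (1 − pB)(L/pB − P) for total sites P and ligand L, can be roughly ten times too large. How often the error gets that big is not established.

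The titration supplies the missing information.

1. Look near saturation for site peaks weaker than remaining free-bound exchange explains, since these signal a large ΔR.
2. Extract Kd under matching conditions from fast-exchanging peaks or lineshapes.
3. Solve mass action, setting S = P + L + Kd, and hold pB = [S − √(S² − 4PL)]/(2P).
4. Fit the Bloch-McConnell equations to both fields, with two R2 values per residue and field, a global kex, and one |Δω| in ppm per residue.
5. Evaluate koff = (1 − pB)kex and kon = koff/Kd across the input uncertainties.

Finally, run the equal-R2 fit, compare its Kd with the titration, and report both off-rates. The constrained model should fit no worse, retain the shifts, and assign large bound R2 values to the weak peaks. Those values are only effective rates, and resolving the underlying conformations needs more data and at least three states.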